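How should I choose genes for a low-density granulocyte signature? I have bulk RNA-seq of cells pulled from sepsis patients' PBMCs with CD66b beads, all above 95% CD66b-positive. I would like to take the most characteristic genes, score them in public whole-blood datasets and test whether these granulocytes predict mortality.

First establish whose genes they are. In sepsis, those beads can capture CD66b-low CD14⁺CD15⁻ monocytic cells alongside CD66b-high granulocytes. Both count toward purity, and monocytes generally yield more RNA, so your score could partly measure them.

If you have CD14 staining, plot it against CD66b on live singlets, monocytes included, and see whether candidate genes track the monocytic share. Without it, VCAN and CSF1R expression offer only a warning. Validate the genes in newly sorted CD66b-high CD14⁻ cells, or describe the signature as coming from a possibly mixed CD66b⁺ fraction.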